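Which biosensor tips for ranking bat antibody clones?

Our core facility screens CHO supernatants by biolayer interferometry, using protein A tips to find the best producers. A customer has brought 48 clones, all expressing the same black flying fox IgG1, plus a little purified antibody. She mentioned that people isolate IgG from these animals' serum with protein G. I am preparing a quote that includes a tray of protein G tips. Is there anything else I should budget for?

Try your existing tips before adding that tray. A sensor uses the same Fc contacts as an affinity resin, and recombinant black flying fox IgG1 binds both protein A and protein G well enough for purification. The serum preference describes a polyclonal population, possibly dominated by other subclasses, so it cannot exclude protein A for these clones.

First confirm the subclass from her sequence. If it proves to be an untested Fc, align it with human IgG1 and check each ligand's contact residues at the CH2–CH3 junction. A few substitutions in an otherwise conserved site still justify a try.

Next, dilute her purified antibody in spent medium from untransfected cells, and run the series on protein A tips beside a medium blank and a human IgG1 control. If the initial binding rate rises reproducibly with concentration across the range you need, screen the clones against that curve. Do not calibrate with human IgG, because successful purification does not establish equal binding rates or capacity.

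Buy protein G tips if the human control works but the bat antibody responds too weakly.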